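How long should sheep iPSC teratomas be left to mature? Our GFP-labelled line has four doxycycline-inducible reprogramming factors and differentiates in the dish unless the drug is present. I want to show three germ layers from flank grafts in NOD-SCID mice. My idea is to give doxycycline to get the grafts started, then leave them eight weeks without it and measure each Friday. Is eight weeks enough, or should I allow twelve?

Don't commit to either until you see what happens in the first week off the drug. In pig iPSCs with the same dependence, established tumors can regress on withdrawal, even after seven weeks of induction. They can begin shrinking around day three and be about half as wide by day seven. That is anecdotal knowledge of one pig line, and whether it carries over to sheep is an open question. Still, Friday measurements could let much of your sample disappear unnoticed.

I would borrow the pig schedule as a pilot. It is usable for those cells, without being a demonstrated optimum. Inject 1.5 million cells subcutaneously and provide 2 mg/mL doxycycline in the drinking water for about seven weeks. Include spare mice. With pig cells you would plan on about half developing tumors, and your rate may differ.

Next, keep some tumor-bearing mice on doxycycline and move the others to plain water. Record a baseline and measure both groups every day, which is the most important change to your plan. Be ready to collect at one week.

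Stain both groups for βIII-tubulin, smooth muscle actin and SOX17, using antibodies that work in sheep, and confirm that the signal lies in GFP-positive tissue. Back up βIII-tubulin with matching histology before calling it ectoderm.

If shrinkage occurs only after withdrawal, the first adjustment to try is timing by size, though nobody can yet promise that it helps. Stop the drug as each tumor approaches 10 mm, and collect seven days later, or earlier if it halves or drops to 5 mm.

Let the pilot decide the main experiment. Skip withdrawal if all three donor lineages are already present on doxycycline. Otherwise, take your eight weeks if tumors stay stable or grow without it, and harvest within about a week if they shrink.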